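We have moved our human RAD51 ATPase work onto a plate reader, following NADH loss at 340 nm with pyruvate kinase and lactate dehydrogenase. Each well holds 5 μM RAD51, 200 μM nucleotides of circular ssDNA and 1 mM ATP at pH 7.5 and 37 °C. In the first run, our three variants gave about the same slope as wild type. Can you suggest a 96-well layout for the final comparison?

A quick reading of those slopes could pass a variant as normal when its peak turnover is almost halved. Your wells contain 40 nucleotides per protomer, far beyond the wild-type optimum of roughly 3. Past that optimum, wild type loses activity and can sink to a variant's level, whichever instrument detects the hydrolysis.

Make DNA the variable down the plate. Give rows A through H 0, 5, 10, 15, 20, 30, 50 and 150 μM nucleotides, and assign three columns to each protein. Leave RAD51 and ATP as they are. Run matching RAD51-free blanks on a second plate, and confirm that extra coupling enzymes do not increase the slopes.

Convert the blank-corrected slopes to ATP per protomer per minute using an NADH standard curve. Wild type should be fastest around row D, although your coupling buffer could move the optimum. Compare the proteins where they peak, and report row A as basal activity. A weaker maximum in the same row argues against poor binding. A maximum farther down the plate calls for a concentration check and a separate binding assay.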